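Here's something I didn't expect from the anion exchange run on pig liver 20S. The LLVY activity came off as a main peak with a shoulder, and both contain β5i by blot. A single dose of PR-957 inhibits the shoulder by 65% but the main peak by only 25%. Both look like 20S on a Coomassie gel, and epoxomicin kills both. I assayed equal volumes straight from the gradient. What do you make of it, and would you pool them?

I wouldn't pool them yet. Most likely you've partly resolved 20S subtypes. Liver contains constitutive, immuno and intermediate proteasomes, which can elute slightly apart on anion exchange and look much the same by Coomassie. The shoulder may be richer in β5i and the main peak mostly constitutive. Finding β5i in both fits that, since the peaks overlap and a blot for its presence says little about its share of the activity. The main peak could also hold β1-β2-β5i intermediates, which can need more PR-957 than the other β5i subtypes, so don't assume that its surviving 75% is all constitutive.

The catch is that equal volumes from a gradient differ in both salt and enzyme. Salt affects 20S activity and could shift the apparent β5i contribution. The more concentrated main peak could also look resistant if its vehicle wells exhaust the substrate or saturate the detector, or if the enzyme concentration approaches that of your inhibitor.

To tell these apart, take fractions from the top of the peak and the far side of the shoulder, exchange them into the same buffer, and assay at equal protein, around 1 to 2 nM 20S. Titrate PR-957 from 1 nM to 10 µM with a fixed 30 minute preincubation and use initial rates. Different proportions of a highly sensitive component, or a shifted curve, would support different subtypes, whereas curves that now overlap would point to the assay conditions. The selectivity window and the intermediate's sensitivity may differ in pig, so trust the curves over any one dose.

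Alongside that, blot equal protein for β5i, constitutive β5 and β1i, with an alpha subunit for loading. I'd expect a higher β5i to β5 ratio in the shoulder. Plenty of β5i but little β1i in the main peak would suggest that intermediate, which you can test by seeing whether β5i immunodepletion removes resistant activity. If the subunit ratios match but the inhibition still differs, check for PA28, which can alter activity at levels easily missed by Coomassie. Activity probe labeling or mass spectrometry is the fallback if your antibodies work poorly on pig.

If the difference disappears, pool them. If it holds, keep them separate and rerun the shoulder on a shallower gradient, as you may have a useful β5i-enriched preparation. For bulk 20S where subtype doesn't matter, pooling is fine either way.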